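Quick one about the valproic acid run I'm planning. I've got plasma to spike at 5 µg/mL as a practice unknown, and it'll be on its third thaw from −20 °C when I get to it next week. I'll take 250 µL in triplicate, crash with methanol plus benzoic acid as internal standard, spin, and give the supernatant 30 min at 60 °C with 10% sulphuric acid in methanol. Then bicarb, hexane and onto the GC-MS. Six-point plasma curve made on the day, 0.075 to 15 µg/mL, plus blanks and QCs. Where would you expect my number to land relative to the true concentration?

The third thaw is the main difference between the practice sample and the fresh curve. Valproic acid is a stable saturated acid, present as a nonvolatile anion in plasma, so three thaws are unlikely to remove a measurable amount. Changes in protein binding matter little because methanol releases the drug, and spiked blank plasma contains no valproate glucuronide to generate extra. The thawed plasma simply needs thorough mixing.

Esterification could be incomplete after 30 minutes, since valproic acid is hindered and benzoic acid need not react at the same rate. However, the plasma calibrators undergo the same reaction, with methanol in vast excess, so the fractional yield should match and cancel. Bias would require unequal heating, water content or evaporation of the volatile esters, which should be small with matched volumes and capped tubes.

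The result should land close to the true 5 µg/mL, probably about 4.5 to 5.5 as a rough estimate, with no particular reason to expect it high or low. That concentration is comfortably within the curve, and a miss beyond about 15% would point first to spiking, stock preparation or internal-standard pipetting.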